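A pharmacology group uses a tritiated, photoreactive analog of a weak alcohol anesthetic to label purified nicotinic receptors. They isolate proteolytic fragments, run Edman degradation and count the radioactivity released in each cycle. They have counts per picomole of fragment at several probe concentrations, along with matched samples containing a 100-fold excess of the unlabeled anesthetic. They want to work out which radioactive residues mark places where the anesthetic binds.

Counts from a pocket are proportional to its probe occupancy. Let p and l be free probe and parent concentrations, each divided by its dissociation constant. Occupancy is p/(1 + p) alone and p/(1 + p + l) with competitor, so the fraction remaining is (1 + p)/(1 + p + l). A probe binding 100-fold more tightly makes l equal p here, leaving over half the counts.

Protection therefore promotes a site, while persistence leaves it unresolved. Rank also by the predicted plateau and by structural and functional support, seeking pockets within two helical turns. How often sites are missed is unknown, so check against established ones.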